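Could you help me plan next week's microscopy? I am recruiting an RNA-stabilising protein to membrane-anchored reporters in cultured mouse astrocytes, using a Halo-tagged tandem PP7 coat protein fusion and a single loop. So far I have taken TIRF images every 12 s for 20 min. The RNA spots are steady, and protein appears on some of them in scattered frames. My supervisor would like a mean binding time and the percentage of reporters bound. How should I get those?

Scattered detections arise when molecules visit briefly and others take their place. Despite its nanomolar affinity in vitro, this coat protein can leave a loop within about 3 to 4 s in cells. Your movies would miss most such visits, and connecting the detections would invent long ones. Please collect two new datasets.

For binding time, use about 1 nM Halo ligand and 100 ms exposures every 0.3 s. Adjust that interval to a tenth of your pilot dwell or less. Bridge as few gaps as possible, and fit the on times with allowance for missed short events and truncated tracks. Lost signal usually means dissociation. Confirm that the RNA persists, dwell barely changes with laser power, and a tenfold weaker loop shortens visits.

For the percentage, use about 100 nM ligand and image every 2 s for 5 min. Count reporters with at least one colocalisation of 8 s or more, alongside a loop-free control. Keep that cutoff out of the dwell fit.

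My timescale comes from another cell type and construct, so let your pilot decide.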